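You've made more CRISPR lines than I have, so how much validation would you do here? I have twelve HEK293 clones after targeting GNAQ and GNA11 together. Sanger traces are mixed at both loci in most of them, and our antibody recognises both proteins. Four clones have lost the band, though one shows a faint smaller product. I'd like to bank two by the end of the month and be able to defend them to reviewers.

I'd sequence every allele, confirm protein loss, and show loss of function with rescue. Mixed traces are expected, since HEK293 is roughly triploid and each allele can carry a different indel.

1. Take forward the three clean negatives and freeze backup vials now. Set aside the clone with the smaller band, which could be a partly functional in-frame product.
2. Send both loci for amplicon sequencing this week, alongside parental DNA. You want only frameshifts, with no wild-type or in-frame alleles. Odd read ratios or more than three or four alleles suggest a mixed clone that needs recloning. If only one allele appears, check for a large deletion by long-range PCR.
3. Repeat the blot with a long exposure and a parental dilution series. The shared antibody is fine, provided its epitope would reveal truncated products.
4. Measure carbachol-evoked calcium or IP1. The response should vanish and return when you transfect either Gαq or Gα11. Ionomycin confirms dye loading.
5. Bank the best two, ideally with different indels, at ten or more vials each, with mycoplasma testing and STR profiling.

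Two independent clones plus rescue answer most off-target concerns, so I'd skip whole-genome sequencing. If time runs short, bank all three and choose when the sequences arrive. If only one passes, retarget the remaining allele in a near miss.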